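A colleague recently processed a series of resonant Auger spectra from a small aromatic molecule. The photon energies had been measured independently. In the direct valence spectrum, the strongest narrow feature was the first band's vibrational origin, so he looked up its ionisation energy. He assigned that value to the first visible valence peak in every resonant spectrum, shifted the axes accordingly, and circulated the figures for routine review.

The calibration needs revisiting, because nothing yet shows that the first visible peak is the origin. On resonance, the molecule distorts before it decays, and exciting equivalent atoms may bring in additional modes. The origin stays at the same binding energy but can be lost within a reshaped band. If he picked a higher vibrational level, his kinetic energies are too high and his binding energies too low. Ordinary vibrational spacings imply a tenth to a few tenths of an eV, varying across the resonance. Better resolution may not help, and leading edges or fits using the direct progression are equally vulnerable.

The essential revision is to let the most stable envelope supply the reference. He can keep the literature origin for calibrating the direct spectrum. He should then bring the spectra to a common resolution and superimpose each isolated participator band on its direct equivalent, at every photon energy, adjusting only height and offset. The band to use is the one that changes least while retaining a recognisable peak. It must also stay strong enough to measure, which may exclude orbitals with little density on the excited atom.

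Next, he should read BE_ref at that same peak in the direct spectrum, without assuming that the maximum is adiabatic. After locating it at KE_ref in each resonant spectrum, he should add Δ = (hν − BE_ref) − KE_ref to all that spectrum's kinetic energies.

I would ask for a plot of Δ against photon energy at fixed analyser settings, since resemblance to the absorption curve suggests reference movement. Any signal below the distorted band's adiabatic binding energy should be explained by broadening or hot bands. Error bars should cover the reference's precision and remaining shape differences.

The evidence is qualitative and does not establish a universally best band, so each molecule and edge needs its own comparison. His origin is acceptable if it proves clearly identifiable. Should every band change, he needs a calibrant gas or off-resonance spectra at identical analyser settings.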